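Algae stored in darkness are easily mistaken for active cells, because a fluorescence ratio used to judge their health can stay high after photosynthetic electron flow becomes undetectable. The ratio reports only potential efficiency. Any sign that asks less of a cell than the real task does can overstate success.

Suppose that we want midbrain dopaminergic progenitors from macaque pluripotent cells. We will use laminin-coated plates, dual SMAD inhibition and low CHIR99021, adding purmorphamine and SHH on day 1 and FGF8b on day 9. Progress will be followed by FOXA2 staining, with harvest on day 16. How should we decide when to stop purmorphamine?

The available stain reports an early achievement, and cells can reach that stage yet miss a later one. FOXA2 corresponds to the algal ratio, and full midbrain identity, including EN1, to electron flow. Stopping once FOXA2 is widespread could leave fewer correct progenitors than we think.

In human cultures, continuing purmorphamine can markedly raise the EN1-positive fraction while FOXA2, LMX1A and OTX2 percentages stay flat. The reason is unknown, so in macaque cells this is only a suspicion. Compare withdrawal on day 7 with 2 µM throughout patterning, in at least three differentiations harvested at the same age. Choose the schedule giving the most EN1/LMX1A double-positive cells among all nuclei while preserving FOXA2 and OTX2.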